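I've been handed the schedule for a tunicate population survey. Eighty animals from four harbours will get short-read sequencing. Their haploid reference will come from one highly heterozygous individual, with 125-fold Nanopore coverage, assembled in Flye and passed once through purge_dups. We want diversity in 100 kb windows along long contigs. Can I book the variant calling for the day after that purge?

That date assumes that tidying a finished product can undo a conflict in its ingredients. An assembler given two divergent versions of a region tends to keep both and break the sequence where they part. One clean-up may leave duplicates, and it leaves the breaks regardless.

With this animal's two haplotypes both in my reference, survey reads would divide between the copies or map ambiguously. I'd lose variants in especially variable regions, probably underestimate diversity, and lose windows on short contigs. Replacing the reference later would mean remapping all eighty animals.

So the booking should wait on N50 and BUSCO duplication. If one purge is enough, we proceed. Otherwise I need time for several cycles: place reads on the entire draft with LAST and last-split, throw out those belonging to flagged haplotigs, and assemble all the others from scratch. Each cycle needs new depth cutoffs, and I stop when no haplotigs turn up. Since an earlier round may win, I'll reserve a day to compare them all for contiguity, duplication and retained completeness. Variant calling starts once the winner is polished.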